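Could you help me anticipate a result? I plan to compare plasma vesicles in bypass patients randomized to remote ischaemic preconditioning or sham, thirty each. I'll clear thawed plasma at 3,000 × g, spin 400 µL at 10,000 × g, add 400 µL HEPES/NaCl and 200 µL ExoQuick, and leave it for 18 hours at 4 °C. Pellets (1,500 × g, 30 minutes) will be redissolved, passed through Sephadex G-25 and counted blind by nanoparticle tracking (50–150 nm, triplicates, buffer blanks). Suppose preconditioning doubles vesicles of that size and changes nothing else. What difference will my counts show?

Your counts will probably show little or no difference between groups, and certainly much less than a doubling.

ExoQuick precipitates lipoproteins along with vesicles. VLDL and chylomicron remnants overlap your 50–150 nm window, and in plasma they generally outnumber vesicles by orders of magnitude, even after fasting. Your clearing spins leave most of them in suspension. Sephadex G-25 removes small molecules, so lipoproteins and vesicles emerge together in the void volume, and scatter-mode tracking counts both.

As a rough illustration, if vesicles make up 5% of counted particles, doubling them raises the total by 5%. Even at 20%, the total rises only 20%. Lipoprotein levels vary considerably more between patients, so thirty per arm would probably miss that. Randomization balances this background but leaves it diluting your effect, and buffer blanks don't contain it.

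I would separate vesicles by density gradient plus size exclusion on a suitable resin, checking ApoB carryover, or count CD9/CD63/CD81-positive particles by a fluorescence method. A null result from the present protocol would not rule out a doubling.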